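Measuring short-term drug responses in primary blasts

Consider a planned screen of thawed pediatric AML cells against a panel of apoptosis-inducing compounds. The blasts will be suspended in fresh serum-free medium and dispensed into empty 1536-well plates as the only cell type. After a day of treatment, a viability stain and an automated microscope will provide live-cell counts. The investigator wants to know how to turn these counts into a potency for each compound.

The standard dose-response analysis applies. A special precaution is needed when thawed leukemia cells are placed on immortalized mesenchymal stromal cells in fresh serum-free medium, because some samples detach that feeder layer and make the potency estimates unreliable. Here the blasts go into empty wells. There is no monolayer to lose, so the stroma-conditioned medium used to limit detachment has no such job to do.

Dispense equal numbers of cells, and include replicate vehicle wells and a control that kills all the cells. Allow the blasts to settle before imaging, and confirm that the software distinguishes live cells from dead ones. Check also that enough vehicle-treated cells survive to give a useful counting range.

Divide each treated well's live count by the mean vehicle count for the same sample. Plot that fraction against log concentration and fit a sigmoid curve. Report the concentration giving half-maximal killing as the LC50, or state that it lies above the tested range, and rank the compounds on those values.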